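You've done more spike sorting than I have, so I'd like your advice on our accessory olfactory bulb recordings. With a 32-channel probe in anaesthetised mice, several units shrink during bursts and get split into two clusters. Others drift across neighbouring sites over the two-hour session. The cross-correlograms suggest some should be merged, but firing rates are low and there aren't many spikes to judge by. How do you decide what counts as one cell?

I'd call it one cell when the waveform changes continuously between the clusters and their timing fits that explanation. With sparse firing, I'd trust that continuity more than a clean refractory period. Two independent units firing at 1 Hz for two hours give only about 29 coincidences within ±2 ms, and at 0.2 Hz you expect about one, so an empty gap may mean very little.

For the burst splits, pool the spikes and plot amplitude against the preceding interspike interval. One cell should show a smooth recovery curve, with the small spikes following the large ones and keeping nearly the same footprint across channels. The cross-correlogram should be asymmetric, with the large spike leading. If the small unit often fires alone at the same amplitude after long silences, it is probably another cell.

For drift, plot depth and amplitude against time. Merge when one cluster fades as the other appears, their waveforms meet at the handover, and neighbouring units move in the same direction. The correlogram is uninformative if they never overlap in time. Try motion correction in Kilosort or SpikeInterface first, but inspect the result, because it is less reliable with few spikes or widely spaced sites.

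After merging, check intervals below about 1.5–2 ms against the number expected by chance, first removing duplicate detections near zero lag. Don't use similar stimulus tuning to justify a merge, since neighbours can share it and it biases your results. Also check your strongest responses for spikes shrinking below threshold, which can masquerade as adaptation.

When a pair stays ambiguous, keep only a stable stretch or label it multiunit, then see whether your conclusions hold with it merged, split and excluded. Next time, let the probe settle for 30–45 minutes and interleave the stimuli, so that drift cannot mimic selectivity and a shortened recording still contains every condition.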